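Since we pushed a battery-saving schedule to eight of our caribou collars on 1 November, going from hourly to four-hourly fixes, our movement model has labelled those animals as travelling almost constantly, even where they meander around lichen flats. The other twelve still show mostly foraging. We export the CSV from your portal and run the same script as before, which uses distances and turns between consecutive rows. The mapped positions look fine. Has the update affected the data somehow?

The positions are probably fine, but your script assumes equal intervals. Each row now covers four hours, so foraging steps look long enough to count as travelling. To confirm, thin an hourly collar to every fourth fix and see whether its labels flip too.

1. Resample all twenty collars by timestamp to the same four-hourly schedule, including data before November, leaving missed fixes as gaps.
2. Refit the model with new starting values, or recalibrate any thresholds. Dividing distance by time won't suffice, because sparser fixes cut corners and change turning angles.
3. Check that the eight no longer jump on 1 November relative to the others.

Four-hourly fixes blur short foraging bouts, so if you need that detail, analyse the hourly data separately. Interpolating back to hourly won't recover it.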